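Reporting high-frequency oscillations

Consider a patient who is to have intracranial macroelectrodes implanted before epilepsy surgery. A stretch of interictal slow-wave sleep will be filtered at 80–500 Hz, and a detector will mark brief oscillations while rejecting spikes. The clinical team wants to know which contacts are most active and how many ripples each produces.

These two questions need different handling. Pooled detections remain reasonable for locating seizure onset, where any gain from subdividing them is unproven. A ripple count, though, makes a claim about frequency, and across patients around one accepted event in five peaks below 80 Hz, even when the filter is steep.

Frequency is therefore read from the unfiltered trace. Compute the Stockwell transform of a one-second segment around the event, select the time at which the filtered Hilbert envelope is greatest, and find the spectral peak between 60 and 500 Hz, having first handled any 60 Hz interference. A search confined to the detection band cannot reveal a peak beneath it.

Examine about 50 events from the patient in this way. The customary labels stand if low peaks are almost absent. If not, extend the measurement to all events. A slower oscillation is confirmed by several regular raw cycles longer than 12.5 ms and a low peak that outlasts baseline correction, without a distinct peak above 80 Hz. Begin by giving such events their own gamma rate beside the ripple rate.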